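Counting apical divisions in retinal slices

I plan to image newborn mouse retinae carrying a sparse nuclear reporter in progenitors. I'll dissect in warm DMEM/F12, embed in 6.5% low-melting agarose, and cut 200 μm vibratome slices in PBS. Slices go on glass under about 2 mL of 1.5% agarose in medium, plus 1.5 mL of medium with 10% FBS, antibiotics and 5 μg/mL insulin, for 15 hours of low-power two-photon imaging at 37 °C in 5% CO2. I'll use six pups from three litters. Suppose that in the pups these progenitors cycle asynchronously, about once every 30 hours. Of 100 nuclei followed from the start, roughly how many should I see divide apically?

I start with the fraction of a cycle being watched: 15 hours out of 30. If the nuclei are spread evenly through the cycle, half will reach mitosis. A growing population contains extra young cells, which lowers that to about 41% for purely exponential growth. Newborn retina lies between these cases, since many daughters leave the cycle.

Could slicing and culture under agarose suppress proliferation? To halve my count, the cycle would have to stretch to roughly 60 hours, or half the cells would have to arrest. Cutting damages mainly the faces, while a 200 μm slice keeps its interior architecture and apical attachments. The overlay limits oxygen somewhat, but nutrients and insulin diffuse through it, and newborn retina relies heavily on glycolysis. Cells due to divide within this window are also mostly already in S or G2, past the point of needing mitogens. I would expect slight slowing at most.

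Nuclei could also drift out of view, but a stack through the slice interior that includes the apical surface should keep those losses small.

So I would expect roughly 40 to 50 of the 100 nuclei to divide apically, about three per hour, provided they are cycling progenitors chosen across the whole layer.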